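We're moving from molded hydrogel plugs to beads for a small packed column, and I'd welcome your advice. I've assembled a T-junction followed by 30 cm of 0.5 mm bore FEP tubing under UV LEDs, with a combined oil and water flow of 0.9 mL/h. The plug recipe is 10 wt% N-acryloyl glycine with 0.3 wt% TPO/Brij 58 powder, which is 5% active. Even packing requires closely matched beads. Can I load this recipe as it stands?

I would reformulate, above all by using far less powder. Your recipe carries nearly 0.3 wt% Brij 58, and a third of that can lower interfacial tension enough to spoil regular breakup. A mold is indifferent to this, but a junction may start jetting.

Begin at 0.001 wt% powder. Stir 10 mg into 10 g of water and put 50 mg of this into a 5 g batch of precursor. Raise the monomer to 25 wt%, near pH 3 and free of calcium, so that it gels quickly with so little initiator.

Next, lengthen the reactor. It currently holds about 0.06 mL, giving only four minutes of light. Twenty minutes needs 0.3 mL, or a little over 1.5 m. Check that a film under your LEDs gels within a tenth of that time.

These starting values aren't established for T-junctions. Tune for steady drops, measure around 100 beads in oil, and look for a relative standard deviation below 10%. Should FTIR show leftover monomer, add tubing before you add powder.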